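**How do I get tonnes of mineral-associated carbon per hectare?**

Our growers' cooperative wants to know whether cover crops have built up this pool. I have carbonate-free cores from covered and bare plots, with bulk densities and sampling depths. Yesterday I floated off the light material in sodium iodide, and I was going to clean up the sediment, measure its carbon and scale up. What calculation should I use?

**Best answer:** Skip the clean-up. Repeatedly rinsing sodium-soaked sediment releases organic matter, often around a tenth of the soil's carbon, and unequal losses could mask your cover-crop effect. Check that the iodide is free of C and N, draw off the liquid, dry at about 50 °C, then weigh and grind everything, salt included. Store it desiccated and arrange halogen trapping with your analyst.

Multiply measured C (g/kg) by salty mass over starting dry soil mass. For stone-free soil, multiply that by bulk density (g/cm³) × depth (cm) × 0.1 to get t/ha.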